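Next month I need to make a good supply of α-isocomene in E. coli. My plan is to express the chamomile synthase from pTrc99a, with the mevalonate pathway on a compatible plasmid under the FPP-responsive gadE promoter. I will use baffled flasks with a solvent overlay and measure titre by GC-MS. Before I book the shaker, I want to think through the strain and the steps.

I should keep pTrc99a and run this as planned.

The time to worry about a trc synthase plasmid is when lacUV5 drives the mevalonate pathway and titre is the goal. In that setting, the Streptomyces epi-isozizaene and pentalenene synthases produce about threefold more from pBbE7a in a T7 polymerase host, probably because trc leaves the cell short of synthase. For either of those jobs I would start with the full T7 package and test it against trc in the same host.

My pathway runs from gadE, though. With that promoter the synthase plasmid matters less, and for α-isocomene trc actually beats T7. The chamomile enzyme gains little from T7 even on a lacUV5 pathway. Whatever explains the Streptomyces gain, recloning would cost me time and leave me with a poorer producer. Pentalenene would be another matter, since lacUV5 with T7 still gives the most of that, but I am not making it.

These are my steps.

1. I will confirm both plasmids by sequencing and transform them into my usual E. coli host, which needs no T7 polymerase.
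2. I will start overnight cultures from three colonies, selecting for both plasmids.
3. I will dilute them into EZ rich medium with 10 g/L glucose and grow them at 37°C.
4. At an OD600 of roughly 0.6, I will add 0.5 mM IPTG to induce the synthase. The gadE promoter responds to FPP and needs no added inducer.
5. I will overlay with 20% decane, lower the temperature to 30°C and sample at 24, 48 and 72 hours.
6. I will confirm the product by its mass spectrum, quantify it against a calibration curve and convert the result to milligrams per litre of culture.
7. I will use that titre to decide how many flasks the full batch needs.

I am booking the shaker for the gadE and trc strain.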